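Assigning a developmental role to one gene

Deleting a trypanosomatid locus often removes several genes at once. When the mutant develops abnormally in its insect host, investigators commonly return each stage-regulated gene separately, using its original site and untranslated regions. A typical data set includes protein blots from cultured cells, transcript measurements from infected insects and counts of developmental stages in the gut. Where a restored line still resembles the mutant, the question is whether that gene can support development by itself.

Answering requires protein measurements in insect-derived cells. Because regulation is largely post-transcriptional, both routine checks can pass while protein is undetectable in the gut. How often this happens is unknown. Perform immunofluorescence beside a rescuing, intact whole-locus add-back, comparing cells of the same morphological stage and taking background from gut-derived deletion cells. Conclude insufficiency only when protein timing, location and abundance are appropriate. Otherwise, report that the construct failed to rescue and leave sufficiency undecided. In cells arrested before the expressing stage, missing protein may be either the reason for arrest or its result.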